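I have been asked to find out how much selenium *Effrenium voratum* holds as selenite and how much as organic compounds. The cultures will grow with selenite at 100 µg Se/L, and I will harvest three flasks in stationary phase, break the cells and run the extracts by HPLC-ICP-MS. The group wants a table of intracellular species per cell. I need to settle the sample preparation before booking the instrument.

Ordinarily I would rinse the cells in isotonic saline and call everything in the extract intracellular, but the selenite figure would then depend on my rinse. Repeated saline washes lower it strongly, and phosphate lowers it further, while organic selenium largely stays put. What comes off is probably external, though phosphate might also pull selenite from intact cells.

I will therefore divide each flask in two and harvest at 5,700 × g for 20 minutes at 4 °C, avoiding GF/C filters because they leave more selenite. One half gets three washes in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. After each resuspension, I will spin at 3,800 × g for 10 minutes at 4 °C and discard the liquid. The other half gets identical handling without phosphate.

After checking the peak by standard addition, I will head its column "putative, wash-resistant selenite". Since the group cares about what is inside the cells, my table will show both washes side by side.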